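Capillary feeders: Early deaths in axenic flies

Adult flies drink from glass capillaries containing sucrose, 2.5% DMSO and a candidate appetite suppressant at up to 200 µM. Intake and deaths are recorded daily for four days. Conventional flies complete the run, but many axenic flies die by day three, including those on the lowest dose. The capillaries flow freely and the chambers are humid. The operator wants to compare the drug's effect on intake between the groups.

Likely cause: Flies without microbes can die from 2.5% DMSO alone, even when conventional flies tolerate it. These deaths therefore cannot establish drug sensitivity, and intake among survivors may be biased. Repeating the run with a sucrose-only chamber would help diagnose the fault but leave the dose curves unusable.

Remedy:

1. Remake every solution with at most 0.25% DMSO. For 200 µM, use 2.5 µL of 80 mM stock per 1 mL of final solution.
2. Inspect the stock before sterile filtration. If crystals remain, reduce the highest dose or validate another carrier.
3. Test vehicle against sucrose alone in axenic males and females separately for four days. No exact safe threshold is known.
4. Restart all groups, conventional included, at the new level.
5. Include vehicle and sucrose-only chambers for every microbial status. Any recolonized flies need their own pair, because added bacteria may not protect them.

Verification: Survival should match within each control pair. If it does, compare drug intake with the corresponding vehicle intake. If it does not, dilute the solvent further and rerun.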